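An unsteady baseline can manufacture a difference or erase one. In tendon, collagen stretch is calculated from a starting molecular spacing. Chemical glycation shortens that spacing, so fibrils appear stretchier even when their final spacing is normal. As with any relative measure, only the absolute values reveal what has moved.

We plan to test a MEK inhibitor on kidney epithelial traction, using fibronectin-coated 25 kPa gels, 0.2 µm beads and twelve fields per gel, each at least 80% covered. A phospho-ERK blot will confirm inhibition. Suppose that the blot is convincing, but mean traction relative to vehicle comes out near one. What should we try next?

That average treats the baseline as uniform, although a varying baseline can yield opposite effects that cancel. Vehicle traction is our starting spacing, except that coverage moves it, so coverage is what we must vary. It can fall nearly threefold at closure while inhibited cells stay intermediate, making an active drug seem inert. This behaviour is unexplained and known from one line.

The drug can lower relative traction at 80% and raise it at 100%, so narrowing to one coverage is insufficient.

1. Seed both groups for both states, with equal culture time and exposure.
2. Run two or three gels per condition in at least three experiments.
3. Keep nearly closed and closed fields separate.
4. Plot absolute traction against coverage, and report which group changes.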